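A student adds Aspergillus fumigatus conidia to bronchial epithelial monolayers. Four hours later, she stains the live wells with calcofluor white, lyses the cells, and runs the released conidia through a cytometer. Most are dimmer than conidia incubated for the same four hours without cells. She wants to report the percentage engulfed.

**1. Does dim mean engulfed?**

No. Conidia cultured with epithelium can stain weakly while still outside, making uptake look several times higher than it is.

**2. Doesn't her time-matched control cover that?**

No. Those conidia never met epithelial cells, so any gate or correction based on them misses the effect.

**3. What should she measure?**

She should measure position. She prelabels conidia, fixes the cocultures, labels membranes with fluorescent wheat germ agglutinin, and collects full-depth confocal z-stacks. Counting only conidia fully enclosed in orthogonal views as internal, she reports 100 × internal / (internal + surface-bound).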